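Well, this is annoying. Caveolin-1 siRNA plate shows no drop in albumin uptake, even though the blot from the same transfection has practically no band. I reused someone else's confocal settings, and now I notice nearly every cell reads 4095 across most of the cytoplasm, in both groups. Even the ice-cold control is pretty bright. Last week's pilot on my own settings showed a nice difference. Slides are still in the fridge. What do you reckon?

Your images are saturated, and that's very likely hiding the difference. A value of 4095 is the ceiling of a 12-bit image, so both groups read the same however much albumin they took up. Those files can't be rescued, but the slides should be fine.

1. Reload last week's settings from a pilot image and check the brightest control siRNA slide with the range indicator on. Lower the gain or laser power until the brightest puncta reach about 3000, keeping background just above zero.
2. Image one field or two each of control, knockdown and ice-cold cells. If the cold sample is now dim and the groups separate, you have your answer.
3. Reimage the whole set soon, in one session with fixed settings. Pick fresh fields using the nuclear or transmitted channel, since the old ones may be bleached, and measure background-subtracted intensity per cell.

If the cold control is still bright, look at cells without albumin, if you have them, to check autofluorescence. A bright rim suggests surface-bound albumin, so use more thorough cold washes and an acid strip next time. Internal puncta suggest the cells warmed up.

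If the images and cold control are clean but there's still no drop, repeat with the pilot's albumin dose and timing, since higher doses and longer incubations favor fluid-phase uptake that doesn't need caveolin.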